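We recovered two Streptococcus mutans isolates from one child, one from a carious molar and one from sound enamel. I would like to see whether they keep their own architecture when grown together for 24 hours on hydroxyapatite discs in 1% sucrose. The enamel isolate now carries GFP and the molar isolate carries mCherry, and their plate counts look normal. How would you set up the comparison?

First make the two missing strains, a red enamel isolate and a green molar isolate. An mCherry construct can turn one isolate's lawn into clumps yet leave another's structure intact, and normal counts would not tell you.

Grow all four individually on discs beside the unlabeled parents, in three independent runs. Counterstain them alike and compare coverage, clump size and thickness. Mix only a red and a green strain that each resemble their own parent. Nobody knows how common this effect is, so let those images determine your pairing.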